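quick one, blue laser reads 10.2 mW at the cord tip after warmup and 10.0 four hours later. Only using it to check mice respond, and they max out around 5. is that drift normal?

Yes, that's normal. A 2% change over four hours is within the stability specification of most lasers used for optogenetics, and moving the patch cord or repositioning the tip on the meter can shift the reading that much. If the response maxes out around 5 mW, your mice won't distinguish 10.2 from 10.0, so carry on.

Keep giving it 15 to 30 minutes to warm up, and log a reading at the start of each session with the meter set to your wavelength. You could also turn it down to 6 or 7 mW, assuming the 5 was measured at the cord tip too, for the same response with less heating.

I'd only investigate if it drops by more than about 10% or falls steadily across days. In that case, clean the ferrule with isopropanol first, then try a spare cord.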